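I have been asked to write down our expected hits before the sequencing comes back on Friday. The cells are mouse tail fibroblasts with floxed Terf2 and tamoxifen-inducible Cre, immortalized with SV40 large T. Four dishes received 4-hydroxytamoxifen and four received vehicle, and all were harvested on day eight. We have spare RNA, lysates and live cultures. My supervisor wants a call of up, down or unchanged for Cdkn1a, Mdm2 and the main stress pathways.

Most people would start by marking every p53 target unchanged, because large T inhibits p53. But the gene is still there, and eight days of signaling from uncapped telomeres will probably activate more p53 than large T can restrain.

So I am calling Cdkn1a clearly up, possibly among the top hits, and p53 signaling up. Mdm2 goes down on my sheet as induced too, though I am less sure how strongly. I also expect proliferation to stop. The evidence is too thin for fold changes, so I will get those by qPCR against the vehicle dishes.

I should blot for loss of TRF2 and RAP1 and plate for colonies, since escapers could take over and mask the response. On Friday I will run the ranked genes against the Hallmark p53 set and a senescence set. Cdkn1a has other activators, so I want Mdm2 and Gdf15 moving with it. Until I have seen that analysis, I will not put any missing effect down to large T.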